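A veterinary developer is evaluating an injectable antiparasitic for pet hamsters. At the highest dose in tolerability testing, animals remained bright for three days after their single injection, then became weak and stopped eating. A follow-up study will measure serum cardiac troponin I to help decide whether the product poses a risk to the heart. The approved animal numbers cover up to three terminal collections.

Treated and vehicle groups will be compared at 24 and 48 hours, before signs develop, and at 6–8 hours if numbers permit. Waiting for weakness risks a false negative, because troponin can return to baseline while damage persists. Routine histology can also miss injury and will neither replace these samples nor override an elevation.

Both main times are needed because findings vary between laboratories on whether elevations outlast 36 hours. The schedule is borrowed from other species, so investigators should check it with a hamster time course. Negative conclusions will cover only the sampled times.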